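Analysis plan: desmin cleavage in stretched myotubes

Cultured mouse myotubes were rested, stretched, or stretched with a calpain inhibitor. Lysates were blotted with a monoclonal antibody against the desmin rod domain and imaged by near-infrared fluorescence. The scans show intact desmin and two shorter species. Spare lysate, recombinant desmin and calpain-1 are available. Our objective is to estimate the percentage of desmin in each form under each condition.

The conventional analysis divides each band by the summed signal in its lane, which assumes equal signal per molecule. That assumption can fail badly even when every denatured form retains the full epitope, and neither linear imaging nor loading normalization repairs it. Because the evidence is qualitative and limited to one protein, we will measure the responses for desmin and validate the proposed correction.

1. We will digest recombinant desmin with calpain at tenfold intervals from 0.01 to 10 U/ml and select doses that enrich each intermediate. Any digestion in lysate will be titrated separately, as it may need roughly ten times more enzyme.

2. As the central comparison, each digest will be both Coomassie-stained and blotted, using our rod antibody and antibodies against each end. Clear staining with a faint blot signal will flag poor detection of an epitope-bearing fragment.

3. We will identify bands by comparing their mass spectrometric peptide coverage with that of intact desmin, since migration can misrepresent size. Sites will be confirmed by deleting about six surrounding residues.

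4. From dilutions that are linear in both assays, we will calculate n = C/M and r = W/n. Here C is stain intensity, M is sequence-derived mass, and W is blot intensity at the same load. The factors will be approximate because dye binding depends on composition.

5. Reference digest will be spiked into previously denatured myotube lysate to verify each factor and establish each detection limit.

6. Experimental intensities, I, will be converted using percentage = 100 × (I/r)/Σ(I/r). The calculation must reproduce the stain-based composition of an independent digest. If the factors agree within error, we will retain uncorrected fractions.

Percentages will refer only to tracked forms. Barely detectable fragments will require another antibody or targeted mass spectrometry of gel slices. Missing bands will remain inconclusive unless spiking demonstrates adequate sensitivity for those fragments. Should calibration fail, we will compare each band only with itself across conditions.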